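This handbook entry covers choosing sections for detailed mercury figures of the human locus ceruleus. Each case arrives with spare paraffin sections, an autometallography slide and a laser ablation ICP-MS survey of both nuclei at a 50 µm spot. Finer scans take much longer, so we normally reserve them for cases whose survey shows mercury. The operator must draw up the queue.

A hasty decision to rescan everyone would waste instrument time. Negatives need mapping when selection rests on staining, which misses metal in unreactive forms. Our survey already measures mercury in every form, so select as usual.

1. Check the survey's standards and blanks, because its negatives depend on a sound run.
2. Queue cases with mercury over the nucleus, whatever their staining, because they offer signal to resolve.
3. Omit the rest, because smaller spots collect less material.
4. Scan the side that was positive, because the two nuclei can differ.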